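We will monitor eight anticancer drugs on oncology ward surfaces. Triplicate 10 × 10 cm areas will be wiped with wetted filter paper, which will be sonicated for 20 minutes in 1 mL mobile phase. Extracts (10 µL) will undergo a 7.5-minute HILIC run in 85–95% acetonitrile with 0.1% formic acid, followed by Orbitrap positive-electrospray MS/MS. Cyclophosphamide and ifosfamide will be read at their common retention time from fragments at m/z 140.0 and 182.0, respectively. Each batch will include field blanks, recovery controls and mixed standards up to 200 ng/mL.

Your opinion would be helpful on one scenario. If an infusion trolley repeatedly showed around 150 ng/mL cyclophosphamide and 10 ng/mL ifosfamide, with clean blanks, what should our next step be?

Let's convert first. With 1 mL of extract from 100 cm², we have 1.5 ng/cm² cyclophosphamide and 0.1 ng/cm² ifosfamide before recovery correction.

These drugs are co-eluting isomers, so could cyclophosphamide be producing the smaller signal? It would need to give roughly 7% of ifosfamide's response at m/z 182, which blanks and mixed standards would not expose. But their structures favour different fragments. Cyclophosphamide carries both chloroethyl groups on one nitrogen, giving 140. Ifosfamide carries them on separate nitrogens and readily loses chloroethylamine, giving 182. Cyclophosphamide would need a rearrangement to do that, so cross-talk approaching 7% is unlikely. Injecting it alone at 200 ng/mL would document this. In the other direction, so little ifosfamide cannot plausibly explain the cyclophosphamide reading.

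So we treat this as real, recurring contamination with both drugs, mainly cyclophosphamide. Our next step is to take the trolley out of use, decontaminate it under the cytotoxic cleaning procedure and wipe it again before its return. We then trace the source by sampling incoming bags, connectors and transport boxes, review priming, disconnection and cleaning practices with pharmacy and ward staff, and resample after normal use.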